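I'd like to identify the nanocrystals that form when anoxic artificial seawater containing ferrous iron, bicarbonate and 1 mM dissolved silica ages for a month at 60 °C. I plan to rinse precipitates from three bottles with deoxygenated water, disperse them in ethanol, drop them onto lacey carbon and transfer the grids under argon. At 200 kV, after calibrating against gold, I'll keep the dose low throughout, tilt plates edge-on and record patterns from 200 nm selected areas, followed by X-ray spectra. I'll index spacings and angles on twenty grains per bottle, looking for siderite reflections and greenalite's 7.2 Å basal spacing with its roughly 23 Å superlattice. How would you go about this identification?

My first concern is whether the crystals in the microscope will still be the ones that grew in the bottles. Ferrous silicates oxidize readily, and drying seawater deposits salts. Here, the deoxygenated rinse removes the brine, and argon transfer limits oxidation. A brief rinse and ethanol dispersion are unlikely to destroy siderite or create an ordered layer silicate. The beam could damage either mineral, but the dose is low and diffraction comes before the more damaging X-ray collection.

Could a well-calibrated pattern still give me the wrong name? A basal spacing near 7.2 Å would not separate greenalite from cronstedtite or other serpentine-like phases. However, you are also seeking the roughly 23 Å modulation, which reflects greenalite's distinctive silicate sheet, and indexing angles as well as spacings. The spectra provide a separate check, since cronstedtite has a much higher iron-to-silicon ratio and a magnesium serpentine would be obvious.

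Orientation deserves some thought, because the modulation lies within the layers. An edge-on plate shows the basal series, but its superlattice reflections depend on the direction of view, and young crystals may be poorly ordered. Sixty grains should offer reasonable opportunities to see them. Their absence would leave a grain less specifically identified, rather than falsely identified. Similarly, a 200 nm area might include overlapping crystals, but their reflections would generally fail to index as one lattice.

Finally, coarse siderite could settle out of the ethanol and be underrepresented on the grid. That would matter for phase proportions or a claim that siderite never formed, but your aim is to identify the nanocrystals.

I would go ahead as planned. I am fairly confident that agreement among basal spacing, superlattice, indexed geometry and composition would identify greenalite, with little risk of confusing it with siderite or a preparation artifact.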